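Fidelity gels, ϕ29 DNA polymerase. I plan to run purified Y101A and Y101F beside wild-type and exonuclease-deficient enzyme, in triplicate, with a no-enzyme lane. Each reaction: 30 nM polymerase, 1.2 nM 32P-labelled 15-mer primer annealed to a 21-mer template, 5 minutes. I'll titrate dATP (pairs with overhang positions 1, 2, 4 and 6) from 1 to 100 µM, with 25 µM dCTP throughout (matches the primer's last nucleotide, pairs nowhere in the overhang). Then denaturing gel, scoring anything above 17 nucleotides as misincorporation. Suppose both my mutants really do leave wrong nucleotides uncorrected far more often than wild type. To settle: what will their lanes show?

Obvious reading: the mutant lanes should show products above 17 nucleotides. Correct insertion of dATP at positions 1 and 2 takes the primer to 17. Position 3 has no matching nucleotide available, so reaching 18 requires an error. Extending that mismatch with a correct A at position 4 gives 19, and a second error at position 5 opens the way to 20 and 21. Wild type should remove most mismatches and idle at 17. The dCTP replaces the primer's terminal nucleotide if it is excised, limiting degradation.

What could undo it: the overhang is only six nucleotides long. If changing Tyr101 weakened the grip on this substrate badly enough, the mutants might barely extend it, and empty space above 17 would look like good fidelity.

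That would take a severe defect under these conditions. Enzyme is in 25-fold excess over DNA, there is no trap, and five minutes allows many rounds of rebinding. Only three additions are needed to score, and dATP goes up to 100 µM, which favours both misinsertion and mismatch extension. Even a polymerase that falls off after every nucleotide should get there. Each lane also carries its own check, because a failure to copy would leave label at 15 or 16, visibly different from an accurate stop at 17. Nothing given suggests a defect that large.

The obvious reading holds. Y101A and Y101F should show clear bands at 18 to 21 nucleotides, probably with a prominent 19-mer, appearing at lower dATP and making up more of the lane than with wild type. They should shift towards the exonuclease-deficient pattern, without necessarily matching it. Wild type should remain mostly at 17, and the no-enzyme lane at 15. I'll plot signal above 17 as a fraction of all extended primer against dATP for the triplicates.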